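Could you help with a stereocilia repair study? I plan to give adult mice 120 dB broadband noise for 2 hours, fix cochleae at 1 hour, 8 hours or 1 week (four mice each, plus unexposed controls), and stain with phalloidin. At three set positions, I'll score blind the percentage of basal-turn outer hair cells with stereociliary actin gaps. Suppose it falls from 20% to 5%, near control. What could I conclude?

Your readout is the fraction of surviving, scorable cells with a dark patch in a phalloidin-stained stereocilium. That fraction falls if the patch fills with actin, but also if the stereocilium or the whole cell disappears.

Imagine no repair at all. Start with 100 cells, 20 with gaps. If 16 of those die, you have 4 among 84, or about 5%. Losing just a sixth of the cells could therefore produce your entire result, provided death favours those with gaps, which is plausible if gaps mark the worst injury. Basal outer hair cells are especially vulnerable, and two hours at 120 dB can readily kill that many or far more within a week, depending on strain. Fixed positions and blind scoring won't restore them to the denominator.

Survivors can mislead too. A stereocilium that snaps at its gap or is resorbed leaves a bundle that scores as gap-free, and fused bundles hide gaps. With only one or two gaps per affected cell, very little need be lost.

You could conclude that gaps are rarer among the remaining cells at one week, but not that they were repaired. I would expect loss to explain much of the fall. Add myosin VIIa and nuclear staining, count present and missing cells per cochlear length, and record stereocilia number and height. Better still, use a milder exposure or score inner hair cells, which usually survive better. Repair becomes persuasive when gaps decline while cell and stereocilia losses are too small to account for it.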